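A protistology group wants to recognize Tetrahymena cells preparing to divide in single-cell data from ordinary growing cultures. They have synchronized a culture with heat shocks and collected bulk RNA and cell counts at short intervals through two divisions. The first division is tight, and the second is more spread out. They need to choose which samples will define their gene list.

Write a gene's bulk expression as x(t) = Σ f(p,t)m(p) + r(t), summing over phases p. Here f is the fraction of cells in each phase, m is normal expression in that phase, and r is any disturbance left by synchronization.

Subtracting two samples isolates phase differences only when their disturbances are small or similar. The first division offers the tightest f, but probably the largest r. Furthermore, if division transcripts peak a time d before visible division at T, the informative sample lies at T − d. A sample at T may already express growth genes, reversing the contrast.

It follows that you should compare the run-up to the second division with the preceding growth phase. In cold-shocked Dictyostelium, that means about 5–7 hours against 3 hours, although shock distortion remains an untested explanation there.

Tetrahymena needs its own windows. Bin varying genes by peak time, and test their hypergeometric overlap with division and growth markers from untreated cells, against genes measured in both datasets. Let the overlaps choose both windows, then keep genes peaking in the division window and significantly exceeding the reference. Verify them by independent imaging.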